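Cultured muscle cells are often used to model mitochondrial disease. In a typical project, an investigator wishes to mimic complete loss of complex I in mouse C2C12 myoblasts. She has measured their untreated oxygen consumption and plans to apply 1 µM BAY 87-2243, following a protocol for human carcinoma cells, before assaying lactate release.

The dose comes from human cells, but the myoblasts are murine. Mouse cells may need around twentyfold more BAY 87-2243, whereas EVP 4593 appears to shift little. Evidence is limited to a few cancer lines, so she should titrate to at least 20 µM. The correct dose is the lowest that eliminates maximal, FCCP-driven respiration after rotenone/antimycin subtraction, since basal rates can overstate blockade. A high dose is acceptable if it leaves the growth of matched complex I knockouts unaffected over three days in medium containing pyruvate and uridine.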